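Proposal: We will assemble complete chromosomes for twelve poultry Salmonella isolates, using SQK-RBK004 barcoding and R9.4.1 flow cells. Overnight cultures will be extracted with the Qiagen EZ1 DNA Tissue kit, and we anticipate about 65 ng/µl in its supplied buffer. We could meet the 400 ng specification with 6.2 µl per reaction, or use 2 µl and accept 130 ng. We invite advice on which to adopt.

Review: Under the first option, most of the input is a solution left over from the preceding step. Such leftovers can slow an enzyme, and their dose rises with every extra microlitre of sample. Assays of oxidised glutathione have this difficulty: when solvent-treated blood extract makes up much of the mixture, results read low, probably because dissolved solvent inhibits the measuring enzyme.

In this proposal the leftover is elution buffer and the enzyme is the barcoding transposase. The option that satisfies the specification could therefore deliver less coverage, and the applicants might discard sound extracts as faulty.

I recommend the second option. EZ1 eluate is reported to inhibit rapid library preparation above 2 µl per reaction. Sodium azide is suspected, though neither the cause nor the severity is established. Bring 2 µl to 7.5 µl with nuclease-free water. Since roughly 125 ng can close a bacterial chromosome, 130 ng justifies proceeding without cleanup. Only extracts that fall far below this need transferring into water with 1× AMPure beads, followed by fresh quantification.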